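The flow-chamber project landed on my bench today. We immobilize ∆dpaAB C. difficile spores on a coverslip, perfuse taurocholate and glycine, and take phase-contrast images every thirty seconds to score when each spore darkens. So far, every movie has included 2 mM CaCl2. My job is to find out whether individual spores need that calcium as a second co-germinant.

What goes in the control reservoir will decide the answer. I could flush everything with chelator, but these spores seem to need a few micromolar calcium just to carry out germination, well below the amount that acts as a signal. A field of unchanged spores would not tell me which function I had removed.

I'll therefore perfuse 0.2% taurocholate and 50 mM glycine in ordinary buffer, leaving out only the CaCl2. If spores darken while ∆cspC controls do not, the signal is dispensable.

Depletion gets its own chambers. I'll cover 0–50 µM EGTA, mostly between 2 and 10 µM, and find the smallest dose that stops most darkening. Four fresh chambers will then receive that dose, equimolar CaCl2, the two together, or neither. Some rescue would point to a trace requirement, as long as calcium alone does not boost germination.

Flow might wash away trace calcium if it comes from the spores, so I'll check any negative in a static chamber. I can only call the cofactor role probable, with no known target and an imperfectly selective chelator.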